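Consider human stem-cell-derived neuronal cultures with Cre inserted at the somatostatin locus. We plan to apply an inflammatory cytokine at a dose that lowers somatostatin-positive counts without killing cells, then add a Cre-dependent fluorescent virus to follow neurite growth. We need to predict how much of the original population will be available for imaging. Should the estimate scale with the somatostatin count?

A Cre-dependent virus is switched on by Cre protein, which can be present in a cell with no detectable marker. This occurs in neonatal mouse prefrontal cortex after prenatal valproate, though its relevance to human cultures needs checking.

Divide the Cre-containing cells into P with somatostatin and N without it. The accessible population is C = P + N. With an infection and expression probability q, the expected labeled count is q(P + N). Scaling by somatostatin alone predicts qP and misses qN.

Now let treatment remove the marker from D cells. If they also lose Cre, C falls by D. If they contain Cre, N rises by D and C is unchanged. Somatostatin staining looks identical either way.

We therefore measure C directly. On the intended infection day, stain about three independent cultures per condition for Cre with somatostatin peptide, and separately with its RNA. If C falls, try labeling earlier. If C holds and N/C rises, verify with a pilot infection and image all labeled cells, estimating D as treated N minus control N in equal samples.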